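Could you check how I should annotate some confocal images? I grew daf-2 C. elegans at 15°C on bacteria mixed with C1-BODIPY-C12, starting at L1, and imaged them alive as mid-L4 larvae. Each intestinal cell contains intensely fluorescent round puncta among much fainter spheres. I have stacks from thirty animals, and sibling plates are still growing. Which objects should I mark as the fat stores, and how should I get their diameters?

Mark the faint spheres as the likely lipid droplets and the intense puncta as presumptive gut granules, which are lysosome-related organelles. That is the usual reading for this dye in late non-dauer larvae.

The reading changes in newly formed daf-2 dauers, obtained about 48 hours after shifting L1 larvae to 25°C. Their bright structures are mostly droplets, an assignment you would test by seeing whether the pattern survives in a mutant lacking gut granules, such as glo-4. Your worms carry daf-2, but they grew at 15°C and reached L4, so the dauer exception does not apply.

Go ahead in the ordinary way:

1. State the stage, temperature and dye feeding in the legend.
2. Leave the intense puncta out of your fat measurements.
3. Fix mid-L4 animals from the sibling plates and stain them with BODIPY or Oil Red O, since weak live labelling makes droplet edges hard to trace.
4. Measure each stained droplet at its widest plane, using the same intestinal region in every animal.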